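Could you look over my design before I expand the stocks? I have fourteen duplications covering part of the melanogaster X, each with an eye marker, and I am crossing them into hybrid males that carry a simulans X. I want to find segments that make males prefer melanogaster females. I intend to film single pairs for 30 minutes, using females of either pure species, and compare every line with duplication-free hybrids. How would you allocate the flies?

I would give nearly all the melanogaster slots to F1 hybrid females. A segment can alter preference while males still refuse pure melanogaster, leaving you with fourteen uninformative zeros. F1 females carry the melanogaster pheromone, yet get some courtship. Breed them by confining melanogaster virgins a few hours old with twice as many week-old simulans males.

Pilot all three female types. Proceed if F1 females are courted but disfavored, and hybrids with the whole melanogaster X reverse that ranking. Then allocate about 80 males per line to F1 females and 80 to simulans females, counting those that court in at least three of the 30 minutes.

Change your comparison too. Carriers may court under half as often as duplication-free hybrids, so ordinary lines can look shifted. Within each line, subtract the simulans fraction from the F1 fraction, apply Fisher's exact test with Holm correction, and look for positive differences, using the other lines as your reference.

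Support for this design is still thin, so verify hits with simulans females perfumed with 7,11-heptacosadiene or solvent alone. A negative line does not exclude its region.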